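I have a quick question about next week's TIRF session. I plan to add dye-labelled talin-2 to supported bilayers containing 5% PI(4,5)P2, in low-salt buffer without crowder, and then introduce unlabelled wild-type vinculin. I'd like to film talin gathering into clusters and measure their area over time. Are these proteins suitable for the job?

Yes, they are. Wild-type vinculin falls short when it must drive talin-2 droplets on its own in crowded, low-salt solution, which calls for disrupting both of its head–tail contacts. Your talin will be on a 5% PI(4,5)P2 bilayer, where wild-type vinculin clusters it without any crowder. Keep the dye on talin, since SNAP-labelled vinculin can alter condensation on membranes. Record a talin-only baseline, add vinculin at matched salt, and apply one threshold throughout to measure cluster area. Run the session with the proteins you have.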